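A yeast geneticist would naturally assume that two strains growing equally well on a splicing-dependent marker splice equally well. But cells need very little spliced product to grow, so an efficient reporter supports even a defective strain. A weaker reporter separates them. Any test that is easily satisfied can give full marks to something badly impaired.

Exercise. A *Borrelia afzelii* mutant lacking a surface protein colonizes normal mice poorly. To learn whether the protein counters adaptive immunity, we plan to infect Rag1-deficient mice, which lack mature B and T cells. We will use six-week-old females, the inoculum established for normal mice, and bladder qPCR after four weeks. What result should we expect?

Solution. An inoculum suited to a resistant host is being moved into an easier one, where it may be far more than either strain needs. It corresponds to the efficient reporter, and final burden corresponds to growth on the plate. The mutant may therefore match its parent even if its real trouble is attachment, and the protein would be wrongly credited with immune evasion.

This can happen with *B. burgdorferi* in SCID mice, probably because burdens approach a ceiling. For this species and host it is a suspicion, and the revealing dose must be found by experiment.

Pilot both strains in the Rag1-deficient mice at the usual dose and at least one tenfold lower. Look for a dose that separates them while the parent still infects reliably, well above the detection limit. Confirm it with about ten fresh mice per group, including a complemented mutant. A persisting gap would show a role independent of adaptive immunity. If none appears, report the range tested, since a tie at one dose cannot establish immune evasion.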